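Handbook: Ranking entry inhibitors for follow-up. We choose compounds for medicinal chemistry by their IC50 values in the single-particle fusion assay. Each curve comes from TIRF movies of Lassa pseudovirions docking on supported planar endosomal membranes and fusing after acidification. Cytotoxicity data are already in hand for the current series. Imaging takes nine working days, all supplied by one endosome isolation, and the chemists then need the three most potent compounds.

Endosomes frozen at −80 °C can form malformed membranes that dock particles normally but cannot support fusion, which mimics potent inhibition.

1. Keep the isolation at 4 °C, because frozen aliquots could cost you every curve.
2. Finish within two weeks, since refrigerated material loses only about a quarter of its fusion permissiveness by then.
3. Confirm smooth membranes and vehicle fusion daily, because docking hides damage and storage evidence is limited.
4. Fit IC50 values to 1 − (treated efficiency / same-day vehicle efficiency), where efficiency is fused/docked, so aging cannot flatter later compounds.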